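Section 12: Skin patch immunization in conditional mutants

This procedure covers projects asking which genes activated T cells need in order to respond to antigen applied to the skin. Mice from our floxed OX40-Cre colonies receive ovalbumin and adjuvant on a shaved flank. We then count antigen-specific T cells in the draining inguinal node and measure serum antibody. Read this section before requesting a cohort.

1. Regard each intact mutant as a knockout in both T cells and keratinocytes. This Cre is extensively active in normal epidermis and follicles, and altered skin can activate even wild-type T cells. A littermate comparison mixes the two effects.
2. Breed from mothers carrying one Cre copy, and include a Rosa26 reporter. Paternal transmission often brings germline recombination.
3. Image the reporter in untreated flank sections, and assay your allele in sorted keratinocytes and T cells. OX40 staining can miss recombined skin, and only limited evidence exists on how different alleles behave.
4. Unless keratinocytes are spared, graft mutant marrow into irradiated, congenically marked hosts lacking Cre. Give controls Cre-positive marrow with wild-type target alleles. All groups then have genetically normal epidermis.
5. Apply patches after eight to twelve weeks, once chimerism is verified. Residual host T cells can conceal a defect, so use Rag-deficient recipients if necessary.
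6. Include mutant and control hosts given wild-type marrow. A difference between these groups points to the skin, while a T cell requirement should track with donor genotype.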